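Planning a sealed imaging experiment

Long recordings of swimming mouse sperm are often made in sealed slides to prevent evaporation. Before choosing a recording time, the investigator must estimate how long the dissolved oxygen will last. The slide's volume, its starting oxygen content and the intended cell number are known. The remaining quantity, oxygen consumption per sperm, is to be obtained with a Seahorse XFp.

Measure the sperm in suspension, at about eight million per 200 µl well. Attachment is unnecessary, and rates hold steady because each mixing step replaces the oxygen consumed. The large load is needed because the sensor reads a chamber of just 2 µl, containing roughly 80,000 evenly dispersed cells.

Count the resuspended well after the run, multiply sperm per µl by 2 µl, and divide the measured rate by that product. Dividing by all eight million would predict that the slide's oxygen lasts about a hundred times longer than it really does.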